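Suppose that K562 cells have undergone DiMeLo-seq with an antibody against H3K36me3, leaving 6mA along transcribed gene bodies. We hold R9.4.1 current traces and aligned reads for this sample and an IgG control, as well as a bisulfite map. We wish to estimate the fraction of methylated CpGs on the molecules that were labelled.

Each current level reflects several neighbouring bases. A CpG's signal therefore depends on both its own state and any adjacent 6mA. Selecting labelled molecules enriches for this disturbance, so our caller must withstand it.

Reporting both marks does not guarantee that property, and Megalodon's all-context model loses much of its CpG discrimination here. Nanopolish and nanoHiMe use hidden Markov models to evaluate

LLR = ln[P(signal | methylated) / P(signal | unmethylated)].

This ratio remains informative even when 6mA goes unmodelled, so we use either program. If M calls have LLR ≥ 1.5 and U have LLR ≤ −1.5, the methylated fraction is M/(M + U).

It remains to select the labelled stretches. Short spans give weaker evidence of 6mA, so we score roughly 50-bp windows separately with nanoHiMe, adjusting a starting LLR cutoff of 32 against IgG. Matching read identifiers and positions then determines which CpGs enter M and U.

The callers' tolerance rests on limited observation rather than proof. We therefore check pooled reads against the bisulfite map, treating labelled and unlabelled domains separately.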